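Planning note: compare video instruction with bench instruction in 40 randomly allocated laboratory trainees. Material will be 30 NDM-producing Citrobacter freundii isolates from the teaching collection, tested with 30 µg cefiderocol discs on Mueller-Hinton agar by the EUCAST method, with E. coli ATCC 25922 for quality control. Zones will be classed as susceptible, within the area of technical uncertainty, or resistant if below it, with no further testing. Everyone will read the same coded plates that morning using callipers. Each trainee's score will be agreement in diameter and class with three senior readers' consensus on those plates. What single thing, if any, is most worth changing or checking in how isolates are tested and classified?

The outcome I care about is whether trainees read a plate the way senior readers do, so a testing flaw matters only if it distorts that comparison.

My first worry is cefiderocol itself. Zones vary with disc and agar manufacturer, and NDM producers often fall near the breakpoint, so a disc result could misrepresent an isolate's true susceptibility. But everyone reads the same plates, and the reference is the consensus on those plates. A medium that shifts every zone by two millimetres shifts it for trainees and seniors alike. Broth microdilution in iron-depleted medium would answer a question I am not asking, and leaving the area of technical uncertainty unresolved harms nobody when no treatment depends on it.

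Could the panel hide a real difference between teaching methods? If almost every isolate fell well inside the resistant class, class agreement would be nearly perfect in both arms. I would expect NDM producers to spread across and below the uncertain range, though I don't know this collection. Even if they cluster, agreement in diameter still measures reading skill. Conversely, zones near a boundary will turn small measurement errors into class disagreements, but that affects both randomised arms, and the diameters will show how small the errors were.

Colonies within zones and indistinct edges could make the reference itself debatable. Handling those by the EUCAST reading rules is part of the skill being taught, however, and a consensus of three limits the influence of one reader's habits. Reading within one morning leaves little time for zones to change, while coding prevents anyone from reading towards a known result. The control strain covers gross faults in discs or technique.

I see no risk in the testing or classification that is likely to bias the comparison, so I would change nothing and run it as planned.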